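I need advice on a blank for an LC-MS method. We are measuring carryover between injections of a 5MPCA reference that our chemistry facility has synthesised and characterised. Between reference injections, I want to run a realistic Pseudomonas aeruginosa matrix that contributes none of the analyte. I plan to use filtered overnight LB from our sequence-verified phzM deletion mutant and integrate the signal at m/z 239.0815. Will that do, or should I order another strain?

Your phzM mutant is the right strain for this blank. PhzM makes 5MPCA from phenazine-1-carboxylic acid, so deleting it removes the source of your analyte, whatever happens further along the pathway.

Strain choice becomes a problem when someone counts on a phzS mutant to provide 5MPCA. Those mutants accumulate next to none in overnight LB in at least one P. aeruginosa background. For a biological supply, I would start with E. coli expressing phzA-G, phzM and a late-frameshifted phzS. Reports from different labs conflict, so anyone using either source should verify the filtrate by LC-MS. Your analyte comes from a characterised synthetic reference, and you are asking the mutant only to lack it.

Inject the phzM filtrate before any reference to establish the matrix background. Then inject your highest reference concentration, followed by several portions of the same blank. Integrate at the reference's retention time, subtract the initial background, and express the remainder as a percentage of the reference signal. Use the strain you have and start the carryover series.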